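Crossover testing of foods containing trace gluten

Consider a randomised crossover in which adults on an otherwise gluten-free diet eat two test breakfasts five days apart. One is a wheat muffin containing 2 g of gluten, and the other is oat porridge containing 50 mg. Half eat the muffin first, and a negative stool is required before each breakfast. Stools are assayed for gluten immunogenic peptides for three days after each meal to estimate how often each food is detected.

The two orders should be examined separately before any pooling. Peptides from a gram-scale meal are shed intermittently and may return a week or more later, following days of negative stools. Their concentration can then equal that produced by a recent trace exposure. A negative entry sample thus gives no assurance of clearance, and randomisation does not cancel the resulting inflation of the porridge rate.

Assign the porridge a window of 0.5–3 days and the muffin a window of 0.5 to at least 8 days. When porridge comes first, the windows are separate, and its positives can be attributed provided that ordinary eating ended well over a week earlier. When the muffin comes first, its window covers the entire porridge period. Classify those positives as indeterminate, present rates counting them as detected and as undetected, and state that this order cannot isolate the porridge.

A better design serves porridge first to everyone. The windows are provisional and may differ between capsules and food, so check them with a muffin-only group under the same sampling and entry rules.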